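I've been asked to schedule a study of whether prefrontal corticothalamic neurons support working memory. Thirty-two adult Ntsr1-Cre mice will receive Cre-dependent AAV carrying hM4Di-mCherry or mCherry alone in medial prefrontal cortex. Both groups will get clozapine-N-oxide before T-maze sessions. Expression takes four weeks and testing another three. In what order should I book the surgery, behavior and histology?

Off-target drug effects come to mind first, but the mCherry controls get the drug too, so those are covered.

What does the design take on trust? Its whole claim to specificity comes from a selector validated in another part of the cortex. Gene regulation varies between areas, so the same selector may reach a different population, and a manipulation will work just as smoothly on the wrong cells.

Our selector is Ntsr1-Cre, which gives layer 6 corticothalamic neurons in motor cortex. If it gives something else here, I could attribute a maze deficit to a pathway we never inhibited, or dismiss that pathway after a null result. With all the histology at the end, I'd find out after using 32 mice.

The prefrontal evidence is thin and varies by lab. In GN220, the labeled cells can be a sparse layer 5a set projecting heavily to nucleus accumbens, with layer 6 empty. A line listed as GN209 gives mainly layer 6 corticothalamic cells and a scattering in layer 5. Founder line is an untested explanation, so our colony records alone won't decide it.

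Some histology therefore goes first. This week I'll confirm our line and inject three mice prefrontally with the mCherry virus, plus two in motor cortex, where a conventional pattern would argue against faulty mice or virus. Four weeks later I'll immunostain mCherry, assign layers with calbindin, Ctip2 and FoxP2, count cells, and image accumbens and mediodorsal thalamus. I'll pencil in the main surgeries for week seven and behavior for week eleven, both conditional on seeing mainly layer 6 cells with thalamic axons.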